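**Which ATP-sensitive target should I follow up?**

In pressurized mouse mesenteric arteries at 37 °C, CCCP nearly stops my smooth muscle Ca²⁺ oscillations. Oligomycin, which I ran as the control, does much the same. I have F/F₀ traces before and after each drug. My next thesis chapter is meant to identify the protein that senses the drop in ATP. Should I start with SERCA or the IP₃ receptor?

**Best answer**

Find out whether ATP is responsible before choosing either. Blocking the synthase leaves the respiratory chain reduced, which promotes reactive oxygen species (ROS). Those can suppress oscillations, so part or even most of oligomycin's effect could be oxidative, however much it resembles CCCP's. The first step below matters most.

1. Set up six conditions: vehicle, oligomycin (1 µM for 20 minutes) and CCCP (1 µM), each alone and with the mitochondrial antioxidant MitoTEMPO (10 µM). Image every artery before and after treatment.
2. Fit an asymmetric least squares baseline to each cell's trace and divide it out. Extract spike amplitude and frequency, and keep the slow plateau separately. A steady plateau argues against reduced Ca²⁺ entry.
3. Work out inhibition as 1 − after/before. Test it with versus without antioxidant, counting mice as replicates and using Welch's test if groups are unpaired.
4. Assay total ROS along with superoxide, which alone may miss the change. Pyocyanin and N-acetylcysteine provide positive and negative controls.
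5. Use TMRE to check that CCCP depolarizes mitochondria and oligomycin does not.
6. If you can, uncage IP₃. Release that survives oligomycin but fails once CCCP is added supports separate mechanisms.

If MitoTEMPO rescues only the oligomycin group, ROS contribute there, and continued oscillations argue against needing mitochondrial ATP synthesis. CCCP then probably works by depolarization, perhaps by preventing Ca²⁺ uptake near IP₃ receptors. If both groups recover, investigate ROS as a common cause.

If inhibition remains, confirm that the antioxidant worked, then measure ATP. A demonstrated fall would give your chapter its footing. Should oligomycin do nothing on repetition, add CCCP on top to test whether CCCP was draining ATP through synthase reversal.

The evidence is limited, comes from cool, unpressurized vessels without ATP measurements, and varies between labs. ATP may matter more in your warm, pressurized arteries, so let your own rescue experiment decide.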